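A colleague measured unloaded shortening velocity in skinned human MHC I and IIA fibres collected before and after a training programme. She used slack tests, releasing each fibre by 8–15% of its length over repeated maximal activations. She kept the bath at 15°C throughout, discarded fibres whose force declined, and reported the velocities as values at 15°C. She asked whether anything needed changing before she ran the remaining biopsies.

Cooling merely to protect fast fibres is unnecessary when ends are glutaraldehyde-fixed, the first activation is at 15°C and length changes are tiny. Under those conditions, both types usually withstand about three minutes at 37°C. Her releases, however, are over a hundred times larger than a 0.05% oscillation, so that tolerance cannot be assumed. The conventional cool bath suits slack tests, and her claim is limited to the temperature she used. She should continue at 15°C, keep her force criterion and compare velocities within each fibre type.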